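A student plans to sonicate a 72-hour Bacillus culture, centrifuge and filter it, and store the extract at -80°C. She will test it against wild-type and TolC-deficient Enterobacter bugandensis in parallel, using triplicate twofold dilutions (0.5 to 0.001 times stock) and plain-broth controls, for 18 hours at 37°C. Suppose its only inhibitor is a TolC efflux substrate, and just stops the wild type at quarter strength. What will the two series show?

TolC is the outer-membrane channel through which AcrAB and several related pumps expel compounds from the cell. Without it, a pump substrate accumulates to a higher internal level at any given external concentration, so less is needed to stop growth.

The wild-type series will therefore be clear at 0.5 and 0.25 times stock and turbid from 0.125 downwards. The TolC-deficient series will stay clear further along, including dilutions at which the wild type grows. How much further depends on how efficiently the compound is normally pumped out. As an illustration, an eightfold shift would put the mutant's minimum inhibitory concentration at about 0.03 times stock. The ten dilutions can locate a shift of up to about 128-fold, and if even the last well is clear, the endpoint is 0.001 times stock or lower. Both strains should grow in plain broth, although the mutant may be slightly less dense.

One might wonder whether the unknown amount of inhibitor matters, since another preparation could be stronger or weaker. However, both strains receive the same extract in parallel. A batch twice as potent would move both endpoints by one dilution and leave the gap between them unchanged.

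The student should see the mutant inhibited by a more dilute extract than the wild type, with triplicates usually agreeing within one step, and can report the ratio of the two endpoints as the fold increase in susceptibility.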